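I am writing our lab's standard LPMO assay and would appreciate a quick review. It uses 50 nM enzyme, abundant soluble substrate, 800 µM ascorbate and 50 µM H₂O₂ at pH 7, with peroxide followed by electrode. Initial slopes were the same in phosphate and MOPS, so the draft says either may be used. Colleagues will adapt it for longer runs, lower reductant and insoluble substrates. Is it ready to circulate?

Not yet, because equal slopes establish neither equal reduction nor equal lifetime. Phosphate slows reduction of some LPMOs around tenfold, which abundant ascorbate and substrate can conceal until re-reduction becomes limiting. It can also accelerate inactivation. With so few enzymes tested, require three buffer comparisons for each. Measure reduction by anaerobic stopped-flow fluorescence, taking the slope of observed rate constant against ascorbate concentration. Compare initial rates down to 25 µM ascorbate and, separately, with less substrate. Finally, record whole curves, adding enzyme if they stall with peroxide remaining. Resumed consumption indicates inactivation.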